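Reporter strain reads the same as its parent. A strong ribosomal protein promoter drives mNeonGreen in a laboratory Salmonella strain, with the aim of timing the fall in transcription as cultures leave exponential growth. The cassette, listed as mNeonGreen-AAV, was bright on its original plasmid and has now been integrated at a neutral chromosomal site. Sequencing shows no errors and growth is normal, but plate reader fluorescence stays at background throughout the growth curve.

Suspect excessive degradation and rebuild with the slower ssrA tag, ASV. AAV's reputation as a moderate tag comes largely from plasmid-borne GFP. One chromosomal copy supplies much less protein, which proteases probably destroy before it matures, so even a strong promoter can look silent. mNeonGreen is also unusually sensitive to tagging, and AAV can act on it as fast as LVA does. With ASV, expect to keep a little over half the untagged signal and get a half-life of about an hour.

1. Confirm that the strain has ClpXP, the protease that both ASV and AAV require.
2. Build ASV-tagged and untagged reporters at the same locus, and read them beside the nonfluorescent parent. Even the untagged strain may be only about ten times background. If it glows while a tagged strain is dark, weaken the tag or raise expression. If it is also dark, investigate expression and detection first.
3. Arrest translation with chloramphenicol and spectinomycin, provided the strain is sensitive. Read fluorescence and optical density every ten minutes for three hours.
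4. Subtract background, divide by optical density, and calculate the ratio of tagged to untagged signal. The half-life is the time at which this ratio reaches half its starting value.
5. Repeat in every growth phase you will interpret. Do not assume that the rate holds during prolonged starvation.
6. Confirm that fluorescence follows a known transcriptional shutoff.

If you change fluorescent protein, measure again and expect slower decay. A slowly maturing protein such as mScarlet-I may even brighten just after arrest.

This advice rests on a narrow range of constructs, and results differ between labs. Let the checks above decide whether ASV suits your promoter and locus.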